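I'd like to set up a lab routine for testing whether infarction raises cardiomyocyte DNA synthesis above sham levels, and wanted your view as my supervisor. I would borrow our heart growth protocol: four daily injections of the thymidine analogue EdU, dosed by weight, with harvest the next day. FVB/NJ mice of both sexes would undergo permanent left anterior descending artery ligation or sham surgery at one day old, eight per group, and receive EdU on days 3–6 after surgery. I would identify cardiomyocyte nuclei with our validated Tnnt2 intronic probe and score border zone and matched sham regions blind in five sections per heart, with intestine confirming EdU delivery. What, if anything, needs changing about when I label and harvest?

Let's convert this to ages first. Surgery at one day old puts your injections at postnatal days 4 to 7 and harvest at day 8. A heart injured that early can still regenerate, and I would expect its cardiomyocyte response to develop over the first week. Days 3 to 6 after surgery should overlap that well, and four injections spare you having to guess the peak day.

What gives me pause is that normal cardiomyocytes are also making DNA at those ages as they become binucleate, so the shams will be substantially labelled. Could they be so high that you have no room to see an increase? With continuous labelling that would worry me, but injected EdU is available for only an hour or two. If S phase lasts roughly eight to twelve hours, daily injections catch around half of the rounds occurring within the window, and not every cell will take its turn during those four days. Shams should therefore stay well short of saturation, and recruiting more cells or adding rounds should raise the labelled fraction. Moving later would lower the background, but at the risk of missing the response.

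Binucleation and polyploidy would matter if you were claiming new cardiomyocytes. You are asking about DNA synthesis, though, so both legitimately count, and age-matched shams give you the developmental baseline.

Then there is the harvest. Could the earliest label be diluted away? It has only four days to last, and the one or two divisions a cardiomyocyte might manage should leave it readily detectable. A day after the last injection is ample for incorporation, so waiting longer gains you nothing.

The infarct will also be surrounded by dividing fibroblasts and inflammatory cells at this stage, which could mimic your result if their nuclei were misassigned. Your validated intronic probe deals with that by identifying the nucleus itself. Dosing by weight allows for infarcted pups growing more slowly, and the intestine will reveal failed delivery.

I don't see anything that needs changing in the timing. Label on days 3 to 6 after surgery and harvest on day 7, as you proposed.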